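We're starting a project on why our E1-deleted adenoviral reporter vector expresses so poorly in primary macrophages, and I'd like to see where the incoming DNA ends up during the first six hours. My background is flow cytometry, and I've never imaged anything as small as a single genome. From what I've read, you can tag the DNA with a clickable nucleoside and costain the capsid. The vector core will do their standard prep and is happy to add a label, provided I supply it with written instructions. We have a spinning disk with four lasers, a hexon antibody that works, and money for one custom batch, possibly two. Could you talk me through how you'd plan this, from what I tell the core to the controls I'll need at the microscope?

I'd label with 5-vinyl-2′-deoxyuridine (VdU), because your core probably uses HEK293 or HER911 cells, where the usual EdC barely labels viral DNA. Detect it with the DNA-intercalating probe acridine orange-6-methyl-tetrazine (AO-6MT), since ordinary tetrazine dyes work poorly.

1. Pilot up to 50 µM VdU in the core's producer cells, looking for bright replication centers with acceptable yield.
2. Ask the core to add that dose from four hours after infection until harvest, purify as usual, and report particle and infectious titers. Request single-use aliquots and some unlabeled stock.
3. Validate in A549 cells, checking reporter expression against unlabeled vector.
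4. Bind virus to macrophages and A549 cells in the cold, aiming for 10 to 50 particles per cell. Wash, warm, and fix at 0, 0.5, 1, 3 and 6 hours.
5. Permeabilize, then stain hexon in far-red and LAMP1 in red for lysosomes. Click with fresh 50 µM AO-6MT in PBS for four hours at 37°C, without copper, and add DAPI.
6. Take 0.25 µm stacks with a 100x oil objective, scoring genomes per cell as capsid-associated, lysosomal, free cytoplasmic or nuclear.

Include uninfected cells, unlabeled vector, no-probe and single-color controls, because macrophage granules can mimic particles. Acridine orange overlaps GFP, so measure any green reporter's contribution. Check channel alignment with multicolor beads.

AO-6MT stains virions without heat disruption, so measure the labeled fraction of hexon spots on glass, setting the threshold with unlabeled vector. Parallel qPCR helps distinguish DNA loss from poor detection. Save the second batch until you've seen these results.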